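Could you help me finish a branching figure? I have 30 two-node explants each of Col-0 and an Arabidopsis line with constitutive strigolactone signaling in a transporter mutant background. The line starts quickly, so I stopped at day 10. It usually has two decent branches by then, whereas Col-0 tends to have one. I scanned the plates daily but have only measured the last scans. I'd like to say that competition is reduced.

Hold that claim until you have measured the earlier scans. In some lines of this kind, the dominant branch often stops and the inhibited bud then catches up. A fast line can do all this within ten days.

First, plot each explant's top bud against its bottom bud, connecting consecutive days. Sort the paths into diagonal (growing together), along an axis (dominance), and along an axis followed by a sharp turn toward the diagonal (growing in turn). Make the frequencies of these classes your main panel.

For turning paths, check on growth curves that the second bud took off only as the first slowed.

Then calculate the relative growth index, longer length divided by summed length, for each day. Include only explants with a bud exceeding about 2.5 mm/day, and state what percentage qualify. An index that peaks and drops reveals dominance that day 10 conceals.

If diagonal paths account for your two-branched explants, write "reduced competition." If turning paths do, write "sequential outgrowth, consistent with strong inhibition followed by release."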